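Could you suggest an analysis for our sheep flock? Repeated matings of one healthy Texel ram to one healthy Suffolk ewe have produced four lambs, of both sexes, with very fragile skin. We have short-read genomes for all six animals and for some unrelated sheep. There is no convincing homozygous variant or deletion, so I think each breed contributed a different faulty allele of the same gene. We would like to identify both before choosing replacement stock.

Let the lambs define your candidates. Filtering straight away for a ram allele plus a ewe allele will lose the right gene if the software overlooked either one in the adult that carries it.

1. Across the whole annotation, find genes where all four lambs have the same two or more rare heterozygous coding or splice-region changes.

2. Record which parent has a call for each change. Examine ram-plus-ewe pairs first, but hold on to pairs containing a change assigned to neither.

3. At those unassigned sites, inspect all six animals' alignments. Even a confident reference call can conceal a carrier, most often next to a run of one base. Look for parental alternate reads with proportions, strand balance and nearby indels like the lambs'. Suspect an artifact if your unrelated sheep show them too, and withhold judgment where depth is poor.

4. Drop pairs on inheritance only when the reads justify it, and verify the rest by Sanger sequencing before selecting stock.

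How often this rescues a gene is not established. Tallying well-supported unassigned variants within and outside repeats will indicate how much it matters in your flock.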